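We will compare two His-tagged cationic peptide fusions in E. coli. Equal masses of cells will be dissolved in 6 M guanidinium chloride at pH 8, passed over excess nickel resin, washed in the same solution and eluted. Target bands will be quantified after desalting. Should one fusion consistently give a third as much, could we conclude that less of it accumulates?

Yes. I paused because amount is being inferred from binding at a single site, and a concealed site reads as missing protein. In fixed brain, for instance, astrocytes containing GFP can stain faintly, probably because fixation hides it from the antibody. Cationic fusions in native lysates can similarly escape nickel, possibly because folds, aggregates or host proteins obscure the tag.

Such concealment needs structures or associations that survive until loading. Your guanidinium unfolds the proteins and separates them, while leaving nickel binding intact. With resin in excess, recovery is a fair comparison. Proceed as written, and report that less of that tagged fusion accumulates per mass of cells.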